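How often do I look at a denominator by itself? I have been reading about the signalling lipid PIP2, usually reported relative to its precursor, PI. Knocking down the enzymes that make PIP2 can also deplete PI, and nobody knows why. A real loss can then vanish from the ratio.

Immunologists meet the reverse. Destroying an abundant protein puts more of its fragments on the cell surface, but can also increase the MHC molecules carrying them, probably because fragments are in short supply. Fragment per carrier then undersells the rise. Both references get dragged along with the signal.

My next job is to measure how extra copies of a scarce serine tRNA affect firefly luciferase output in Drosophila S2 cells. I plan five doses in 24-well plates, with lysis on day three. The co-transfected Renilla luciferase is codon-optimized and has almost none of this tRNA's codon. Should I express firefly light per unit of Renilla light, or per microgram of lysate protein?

I would be changing translation while using a translated product as my ruler. When both halves of a fraction draw on one altered supply, they may move together and conceal the change. Renilla could be my PI, or more exactly my MHC, since I suspect a rise. I might then abandon a tRNA that works.

Its sequence is little comfort. In HEK293 cells, the scarce tRNA-Thr(UGU) lifts optimized GFP even though nearly all its threonine codons supposedly belong to another tRNA. That proves nothing about flies, but it means that I cannot deduce neutrality from decoding rules.

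I will go with lysate protein, calculating separate fold changes over zero dose for firefly and Renilla. This gives up my correction for delivery, so I will average independent transfections and measure plasmid uptake if it seems to vary with dose. I will also run the doses on Renilla without firefly, with an unrelated tRNA for comparison. Only a flat Renilla curve would let me use the dual-luciferase ratio.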